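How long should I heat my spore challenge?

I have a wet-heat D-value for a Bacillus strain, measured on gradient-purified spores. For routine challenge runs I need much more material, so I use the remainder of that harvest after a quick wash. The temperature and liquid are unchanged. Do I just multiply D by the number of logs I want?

Measure the kill time again on the quickly washed spores you will actually use. Such spores outlast purified ones in wet heat, especially if plate-grown, even when core water, calcium dipicolinate and germination agree. Your calculation therefore risks undertreating.

Plot the log10 surviving fraction against time in your liquid at your temperature, and read the time to your target directly, since the curve may bend. Add heating lag and a batch margin, then verify with that preparation at the load's coldest point. Evidence comes mainly from 90–93 °C and supplies no general conversion factor.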